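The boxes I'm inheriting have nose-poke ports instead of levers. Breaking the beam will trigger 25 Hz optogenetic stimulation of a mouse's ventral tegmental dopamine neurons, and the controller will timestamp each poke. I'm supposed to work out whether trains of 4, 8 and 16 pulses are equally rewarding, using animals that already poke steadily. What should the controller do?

It should leave pokes unrewarded for 1 s after train offset. On levers, immediate re-arming makes mice respond similarly for these trains, while that lockout orders them by length.

Ports might behave differently, and findings already vary by lab. I'll give the same mice 4 and 16 pulses at 0 and 1 s, in balanced order, watching whether poke rates outside stimulation spread further apart at 1 s. Ratios averaging 5–10 responses get a pilot as well, although their support comes from frequency comparisons in rats.

I'll build around a one-second lockout and let the pilot fine-tune it.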